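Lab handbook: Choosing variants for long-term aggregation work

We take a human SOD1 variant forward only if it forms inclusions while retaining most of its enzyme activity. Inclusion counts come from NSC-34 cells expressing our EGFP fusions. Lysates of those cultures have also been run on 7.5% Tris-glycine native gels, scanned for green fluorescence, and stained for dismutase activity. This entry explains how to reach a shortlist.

1. Reclone the candidates and wild type with tdTomato before ranking them. On these gels, SOD1-EGFP migrates too close to endogenous mouse SOD1 for accurate densitometry. Host activity gets credited to the fusion, so a defective variant could make the shortlist. SOD1-tdTomato separates well enough to measure.
2. Keep the inclusion counts, because EGFP remains suitable for imaging and denaturing immunoblots.
3. Transfect the new constructs, including inactive G85R-tdTomato, and leave one well untransfected. These controls reveal where host activity lies.
4. Lyse after about 48 hours and run native gels at 4°C, using a loading at which both signals are linear. Scan fluorescence, then stain the same gel with NBT/riboflavin so that the images align.
5. Confirm that neither control clears the stain at the fusion positions, since the evidence for this tag is only qualitative. Otherwise, adjust gel percentage or run length.
6. Rank by background-subtracted fusion clearing divided by matching fluorescence, normalized to wild type on that gel. Include the same species throughout and report dimer fraction separately, because mutants can be largely monomeric.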